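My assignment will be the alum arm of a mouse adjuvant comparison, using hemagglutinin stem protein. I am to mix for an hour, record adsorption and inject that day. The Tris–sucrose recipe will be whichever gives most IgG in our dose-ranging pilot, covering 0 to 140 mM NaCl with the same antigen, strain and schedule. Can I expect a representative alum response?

Seeing adsorption on the worksheet makes me wonder whether early progress is being taken for completion. In mutant flies, the cones that separate sperm can travel normally without finishing the separation. Similarly, low-salt alum can bind nearly all this antigen and still immunize poorly, giving a competitor an easy win.

For that error to arise, though, binding has to substitute for potency when the recipe is chosen. Here the choice will rest on antibody itself, with near-physiological salt among the candidates. Adsorption only records whether I have made the batch consistently.

I expect a fair benchmark, with titers near the pilot's best, allowing for ordinary variation. I will follow the selected recipe as written.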